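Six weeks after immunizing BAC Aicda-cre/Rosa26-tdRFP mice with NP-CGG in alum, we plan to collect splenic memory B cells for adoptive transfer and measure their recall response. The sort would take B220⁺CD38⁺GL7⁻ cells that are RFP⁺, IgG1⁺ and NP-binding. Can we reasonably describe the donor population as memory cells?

**Best answer:** You can. Trouble arises when the reporter is the sole evidence: in young unimmunized mice carrying this driver and Rosa26-LacZ, splenic T2 cells are marked about as commonly as mature B cells. That varies between laboratories, so a label-only sort calls for checking transitional cells locally.

Your cells are class-switched, bind the immunizing antigen and lie outside the germinal center gate weeks after priming. Those features support memory independently, whenever RFP came on. Go ahead with the sort and transfer as planned.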